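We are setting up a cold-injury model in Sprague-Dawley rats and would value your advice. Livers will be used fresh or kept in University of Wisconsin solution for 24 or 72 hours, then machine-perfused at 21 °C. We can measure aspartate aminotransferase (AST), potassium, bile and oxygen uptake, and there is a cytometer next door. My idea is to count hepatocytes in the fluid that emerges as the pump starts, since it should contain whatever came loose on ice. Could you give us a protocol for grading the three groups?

Base your grades on the perfusate that builds up over the whole recirculation period. Severely injured livers release their intact hepatocytes late, so in the starting effluent your 72-hour group could show a share many times smaller than your 24-hour group. Whether cells burst during storage or need sustained flow to detach is unresolved.

1. Divert the first 100 ml away from the reservoir.
2. Recirculate about 400 ml for three hours. Hold the duration and pressure limits constant across livers, because shedding changes as perfusion proceeds.
3. Mix and collect that perfusate at the end, before introducing fresh fluid. This is the essential sample. A closing flush is a weaker substitute, as it tends to preserve the order but narrow the gaps.
4. Within an hour, concentrate the cells at 200 g and stain for nuclei, ASGR1, CD45 and the endothelial marker SE1.
5. Gate on whole nucleated cells. Treat those with ASGR1 but neither CD45 nor SE1 as presumed hepatocytes.
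6. Calculate 100 × hepatocytes / all nucleated cells. Report absolute numbers too, since leukocyte release falls with injury and the total can drop by about half.
7. Plot the share against your other measurements. It should increase with AST and decrease with bile output and oxygen uptake.

If you also analyze the diverted fluid, do not be reassured by a scarcity of hepatocytes. Together with high AST and potassium, that finding should make you suspect severe injury.

Should you alter the protocol, pilot the initial, recirculated and final fractions at all three injury levels, and keep one that ranks them properly. Warm ischemia or a different perfusion temperature would need its own validation.

Finally, expect considerable scatter between livers stored alike. The evidence is thin and has not been tied to transplant outcomes, so draw conclusions about groups and do not set a pass mark for single organs.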